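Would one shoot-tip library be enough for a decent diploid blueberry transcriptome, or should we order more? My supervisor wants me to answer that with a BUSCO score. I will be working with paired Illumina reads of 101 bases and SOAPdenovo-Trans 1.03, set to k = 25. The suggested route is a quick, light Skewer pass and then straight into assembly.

If I follow that route, I could end up ordering libraries to replace genes already present in our reads. For this exact setup, light trimming yields roughly half as many BUSCO genes as strict trimming. I can't borrow the rule from Trinity and Trans-ABySS, which usually do a shade better with a light touch.

So the order is Rcorrector with default options, Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30, and then assembly. I'll keep raw copies for variant work. With only one library, losing nearly a quarter of the reads will feel wasteful, but the settings stay.

Perhaps leftover bad bases tangle the graph, or perhaps it comes down to adapter removal. The fix works without my resolving that.

I also want Trinity alongside SOAPdenovo-Trans at k = 21 and with multiple k-mers, since strictly filtered runs at those settings can tie or beat it for completeness. Extra libraries do add genes, but I'll request them only if my best assembly still falls short for shoot tips.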